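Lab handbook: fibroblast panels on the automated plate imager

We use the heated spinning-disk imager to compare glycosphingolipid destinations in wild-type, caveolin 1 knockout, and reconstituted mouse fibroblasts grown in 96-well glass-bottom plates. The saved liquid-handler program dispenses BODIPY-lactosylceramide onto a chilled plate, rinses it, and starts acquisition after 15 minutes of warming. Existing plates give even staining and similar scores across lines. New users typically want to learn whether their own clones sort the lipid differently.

The saved program removes the probe before the cells are warm, so they never face a sustained lipid load. Caveolae bud slowly, and knockouts can look normal until they have had hours of excess. Imaging more wells will not fix this, and a later read adds no lipid.

1. Assign several clones per genotype, including reconstituted cells, so that clonal quirks are not mistaken for caveolin effects.
2. Dispense 5 µM albumin-complexed probe and leave it on for 3 hours at 37 °C. Disable intermediate rinses, because continuous exposure is the step that matters most.
3. Wash and chase in probe-free medium for 1 hour at 37 °C, allowing the lipid to be sorted.
4. Add 20 nM LysoTracker Deep Red late in the chase to mark acidic compartments, and image live. Stagger wells to keep chase times equal.
5. Divide background-corrected BODIPY intensity in the LysoTracker mask by whole-cell intensity for each cell. Repeat with one channel displaced by more than a punctum's width to estimate accidental overlap. Expect knockouts to gain lysosomal puncta and lose the perinuclear pool, which needs a marker before you call it Golgi.
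6. Analyze duplicate wells by flow cytometry, because a fraction does not show total retention.
7. Run cold-binding and 15-minute controls on separate plates. Agreement between genotypes argues against unequal labeling or early trafficking.
8. Load other wells with 5 µM unlabeled GM1 and 0.2% albumin for 3 hours, then stain with 0.5 µM Nile red. Inclusions here argue against a fluorophore artifact.
9. Compare probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should match if missorting explains the buildup.

This phenotype has not been consistent between labs, so confirm separation and rescue on a pilot plate. The minimum effective exposure is unknown, and the assay does not establish initial uptake rates or behavior at normal lipid loads.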